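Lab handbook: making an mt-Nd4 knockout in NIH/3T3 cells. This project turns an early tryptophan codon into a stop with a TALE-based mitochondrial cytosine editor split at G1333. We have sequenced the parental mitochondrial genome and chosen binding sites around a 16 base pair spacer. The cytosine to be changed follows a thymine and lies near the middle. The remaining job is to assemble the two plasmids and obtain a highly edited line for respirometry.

1. Locate the cytosine. Nd4 tryptophan stops require editing the noncoding, heavy strand.
2. Fuse G1333-C to the TALE recognizing the opposite, light strand, and G1333-N to the heavy-strand TALE. Orientation influences which strand is edited, so arbitrary assembly can waste a good site.
3. Sequence sorted cells after a week alongside the reciprocal arrangement, because evidence for this default is limited.
4. If mtDNA-wide off-target editing is high, add a 3′ hammerhead ribozyme, T2A linkage or both. Lower expression can bring it to about background. Recheck target editing, which may also fall.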